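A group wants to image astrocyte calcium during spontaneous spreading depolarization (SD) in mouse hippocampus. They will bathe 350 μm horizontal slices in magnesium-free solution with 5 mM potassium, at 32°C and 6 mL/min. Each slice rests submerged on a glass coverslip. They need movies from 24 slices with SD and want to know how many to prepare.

First raise the slice onto a mesh so that solution flows over both faces. The reason follows from how a movie is obtained.

A slice produces SD within an hour with probability p, and the wave enters the imaged field with probability q. Thus N slices yield about Npq movies, and k movies require N = k/(pq).

Species and chamber largely set p. For submerged mouse slices, it is about 0.2 with flow above only and 0.8 with flow on both sides. Better oxygenation is the likely but unproven reason. SD usually starts in CA3, so q is near 1 there and about 0.5 in CA1.

Imaging CA3 on the coverslip therefore takes about 24/0.2 = 120 slices, whereas two-sided flow takes 24/0.8 = 30. Choosing CA1 doubles either figure. Substituting submerged rat slices, even young ones, drives p toward zero, because they mostly give seizure-like events.

Watch for the full hour, since first events take around 35 minutes. These rates rest on limited evidence, so check p in your first few animals.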